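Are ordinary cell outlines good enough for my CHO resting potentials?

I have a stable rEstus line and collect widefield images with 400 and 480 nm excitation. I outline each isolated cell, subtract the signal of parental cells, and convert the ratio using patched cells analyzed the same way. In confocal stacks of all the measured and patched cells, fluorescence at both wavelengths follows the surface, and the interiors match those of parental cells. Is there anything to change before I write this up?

Your outlines are fine. The deciding detail is that the interiors match parental cells at both wavelengths, including 400 nm.

Whole-cell averaging goes wrong when some sensor sits in organelles that emit strongly under 400 nm excitation but hardly show at 480 nm. They enlarge the denominator without following surface voltage, so cells read too positive by varying amounts. Parental subtraction leaves that contribution behind, and the remedy is to measure both channels on a thin peripheral band chosen at 480 nm. A clean 480 nm picture alone would not have excluded this. Your stacks do exclude it, for the calibration cells as well as the experimental ones. What remains inside is ordinary autofluorescence, which your control is suited to estimate.

Carry on with your workflow:

1. Leave out the initial second or so of light exposure, during which the indicator photoswitches.
2. Use one outline per cell for both images.
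3. Take each channel's background from parental cells recorded with identical settings. Their raw intensity already includes camera offset and bath fluorescence, so avoid subtracting those twice. Small errors matter most in the faint 400 nm channel.
4. Work out R = (cell mean480 − parental mean480)/(cell mean400 − parental mean400).
5. With optics and buffered external pH held constant, fit the patched cells to R = Rmax − ΔR/[1 + exp(−(V − Vhalf)/k)]. The four fitted constants describe the maximum ratio, its range, the half-response voltage, and the steepness.
6. Solve for each resting cell using V = Vhalf − k·ln[ΔR/(Rmax − R) − 1]. Be wary wherever the curve flattens, because a little ratio noise then becomes many millivolts.

In the write-up, show how closely the individual calibration curves agree, and include a confocal section at each wavelength.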